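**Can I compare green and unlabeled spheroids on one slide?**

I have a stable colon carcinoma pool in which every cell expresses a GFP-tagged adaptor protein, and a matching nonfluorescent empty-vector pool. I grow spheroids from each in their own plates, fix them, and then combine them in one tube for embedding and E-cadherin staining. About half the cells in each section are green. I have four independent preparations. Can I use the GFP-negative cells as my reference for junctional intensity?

**Best answer**

Yes, you can. GFP-negative cells make a poor reference when they have lived alongside expressing cells, as in a partly transfected spheroid. Shared junctions, matrix and medium can change them, sometimes more than the expressing cells, and the comparison can then point in the wrong direction.

Your two populations first met after fixation. The negative cells had no opportunity to respond to the green ones, so they already are a separate control culture. Staining them together is helpful because both receive the same antibody, washes and handling.

Go ahead with the ordinary comparison:

1. Image both kinds of spheroid with identical settings, avoiding saturation. Check that GFP does not bleed into the E-cadherin channel.
2. Assign each spheroid to its group with a fixed GFP threshold. Choose spheroids of similar diameter, sectioned at similar depths.
3. Trace junctions with the GFP channel hidden, preferably using an independent membrane stain so that you don't miss contacts with little E-cadherin. Leave out places where two spheroids merely came to rest against each other in the block.
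4. Subtract background and measure mean junctional intensity. Keep interior and edge cells apart, since position can affect E-cadherin.
5. Average within each spheroid, then across the spheroids of each group on that slide.
6. Subtract the negative mean from the green mean at each position. If staining brightness varies between slides, you can express this difference as a percentage of the negative mean.
7. Combine slides to get one value per preparation and position. Plot the four values with their mean and confidence interval, treating the preparation as the replicate.

The result estimates how much junctional E-cadherin differs between your adaptor pool and your vector pool. You don't need any additional cultures to make that comparison.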